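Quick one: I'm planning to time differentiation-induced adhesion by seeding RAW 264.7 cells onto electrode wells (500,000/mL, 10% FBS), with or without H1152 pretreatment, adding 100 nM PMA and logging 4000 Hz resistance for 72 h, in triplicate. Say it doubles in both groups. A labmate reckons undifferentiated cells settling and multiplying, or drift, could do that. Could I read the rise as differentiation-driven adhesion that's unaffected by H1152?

I first ask what these cells would do without PMA. RAW 264.7 cells are already adherent and macrophage-like, unlike the suspension monocytes for which PMA-induced attachment marks differentiation. Serum coats the electrodes with adhesive proteins, so the cells will settle and spread within hours. The same 10% FBS supports division roughly every 12 to 20 hours. Resistance at 4000 Hz responds to coverage and to the gaps beneath and between cells, so attachment and growth could easily double it, even if PMA slows division.

Next I consider the reagents. PMA activates protein kinase C and can spread cells quickly without differentiating them. H1152 inhibits ROCK, altering contractility and spreading in its own right, and its effect may fade if it is washed out before seeding. Once the electrodes are covered, both groups could reach the same plateau despite different rates of adhesion.

The medium can also evaporate or acidify, and the electrodes can drift. In a humidified incubator I would expect drift to be far short of a doubling, so the cells are the stronger part of your labmate's objection.

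So no, I couldn't read the rise as differentiation-driven or as insensitive to H1152. Ordinary attachment and proliferation probably explain much of it. I would let the cells attach first, then compare PMA with matched solvent, each with and without maintained H1152, alongside cell-free wells. Parallel cell counts, differentiation markers and a check that myosin phosphatase (MYPT1) phosphorylation falls would make any PMA-specific rise interpretable.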